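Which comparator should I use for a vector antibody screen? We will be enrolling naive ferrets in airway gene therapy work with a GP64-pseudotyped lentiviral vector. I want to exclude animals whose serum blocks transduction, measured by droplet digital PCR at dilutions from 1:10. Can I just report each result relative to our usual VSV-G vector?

Test that vector first. Inhibition of VSV-G lentivirus has been noted with sera from influenza-infected ferrets, with the RdPro envelope apparently spared. Naive animals may or may not share this, but an inhibited comparator would mask blocking and let unsuitable ferrets through.

Run three sera, handled as for enrollment, against VSV-G in duplicate dilutions from 1:10. Compare vector copies per cell with no-serum wells. Keep VSV-G if copy numbers hold throughout. Otherwise, give RdPro the same test and switch if it passes.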